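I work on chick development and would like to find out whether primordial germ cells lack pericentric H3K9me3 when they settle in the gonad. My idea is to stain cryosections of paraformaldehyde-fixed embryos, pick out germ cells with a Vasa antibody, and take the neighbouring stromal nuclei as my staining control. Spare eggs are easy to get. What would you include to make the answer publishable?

Include two post-fixes on adjacent sections, after washing off the embedding medium: 30 minutes at 37 °C, and 10 minutes at room temperature. Stain and image them identically. In day 11.5 mouse germ cells, the short treatment makes reduced H3K9me3 look absent despite normal somatic staining, whereas the longer one preserves it. That is not established for chick, so your pairs will test it.

Use spare embryos for nuclear spreads, as extra fixation cannot recover every target. Report the mark as present if either reveals it, and otherwise as probably lost, provided stroma stains well.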